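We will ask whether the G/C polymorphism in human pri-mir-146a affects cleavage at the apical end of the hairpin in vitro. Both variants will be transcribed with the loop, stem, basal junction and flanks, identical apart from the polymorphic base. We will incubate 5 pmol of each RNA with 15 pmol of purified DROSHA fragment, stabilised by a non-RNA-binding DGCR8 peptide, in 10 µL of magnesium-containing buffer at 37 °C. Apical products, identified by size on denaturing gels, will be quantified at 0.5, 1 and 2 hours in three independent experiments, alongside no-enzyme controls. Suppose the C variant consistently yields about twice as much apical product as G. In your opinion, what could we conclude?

DROSHA recognises a junction between single-stranded and double-stranded RNA and cuts about one helical turn into the stem. A pri-miRNA offers such a junction at each end. Full-length DGCR8 normally helps orient DROSHA towards the basal one, but a peptide that cannot bind RNA leaves that choice to DROSHA and the hairpin, making apical cleavage easier to observe.

Could the basal junction create the difference by competing for enzyme? It would have to tie up a limiting supply, and do so unequally between variants. Here there is roughly 1.5 µM enzyme for 0.5 µM RNA, nominally more than enough for both ends, and the basal junction and flanks are identical. Sequestration is therefore an unlikely explanation for a consistent twofold difference. The two orientations do compete for each RNA molecule, but any shift in that choice must come from the single changed base, and so is part of the effect being measured.

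You could conclude that the C allele favours apical cleavage of pri-mir-146a by DROSHA, giving about twice as much product as G under these conditions. Agreement across three times and three experiments supports this, and clean no-enzyme lanes would show that the products require the enzyme. Because apical cleavage cuts within the sequence needed for a normal precursor, it is unproductive, which offers a plausible route to less mature miR-146a from the C allele in cells.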